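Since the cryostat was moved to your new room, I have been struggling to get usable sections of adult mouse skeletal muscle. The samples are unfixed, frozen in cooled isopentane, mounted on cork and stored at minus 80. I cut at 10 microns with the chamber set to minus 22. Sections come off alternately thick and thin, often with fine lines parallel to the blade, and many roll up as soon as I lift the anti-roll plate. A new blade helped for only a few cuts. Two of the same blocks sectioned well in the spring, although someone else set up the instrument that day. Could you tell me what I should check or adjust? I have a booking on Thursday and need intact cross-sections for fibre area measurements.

Alternating thickness with lines parallel to the blade usually means something is loose. I would check in this order:

1. Tighten the blade clamp, holder base, specimen head and chuck, clearing any ice from the clamping surfaces.
2. Check that neither cork nor muscle rocks. Remount with OCT, supporting the base without thawing the tissue.
3. Equilibrate blocks for 30 minutes. If fine lines persist, try minus 18 to minus 20.
4. Reset the clearance angle to the manufacturer's recommendation, since it may have shifted.
5. Set the anti-roll plate parallel to and barely beyond the blade edge. Pause before lifting it, and hold the section with a cold brush.

Start Thursday with a blank OCT block. If that still cuts unevenly after these adjustments, request a service and borrow another cryostat.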